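Potassium pours from E. coli attacked by colicin N, a protein that docks on surface sugars. Delete the enzyme attaching a crucial sugar and the leak stops. Delete one supplying that sugar and the leak is nearly normal, possibly because a few docking sites suffice.

Engineers who silence bacterial T7 promoters with a repressor also find that output never quite reaches background. The cause is uncertain, but stronger promoters and more polymerase raise the floor. Hindering something, both groups find, differs from removing it.

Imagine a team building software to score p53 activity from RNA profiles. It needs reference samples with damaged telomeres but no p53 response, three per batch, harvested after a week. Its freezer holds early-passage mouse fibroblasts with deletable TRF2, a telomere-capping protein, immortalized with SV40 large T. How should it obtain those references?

The convenient candidate is blocked rather than missing, and a hard push can turn a small remainder into a large signal. Large T, like the supply mutation, is an incomplete obstacle, and prolonged damage probably rouses enough p53 to get past it. The software would learn a real response as zero and underscore later samples.

Large T fibroblasts cannot stand in for p53-null cells: after TRF2 deletion, expect p53 targets to rise and division to cease. The team should make references by deleting the p53 gene itself. Before accepting any as negative, it should compare damaged with undamaged cultures, checking Cdkn1a, Mdm2 and Gdf15 together and testing the Hallmark p53 gene set for enrichment.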